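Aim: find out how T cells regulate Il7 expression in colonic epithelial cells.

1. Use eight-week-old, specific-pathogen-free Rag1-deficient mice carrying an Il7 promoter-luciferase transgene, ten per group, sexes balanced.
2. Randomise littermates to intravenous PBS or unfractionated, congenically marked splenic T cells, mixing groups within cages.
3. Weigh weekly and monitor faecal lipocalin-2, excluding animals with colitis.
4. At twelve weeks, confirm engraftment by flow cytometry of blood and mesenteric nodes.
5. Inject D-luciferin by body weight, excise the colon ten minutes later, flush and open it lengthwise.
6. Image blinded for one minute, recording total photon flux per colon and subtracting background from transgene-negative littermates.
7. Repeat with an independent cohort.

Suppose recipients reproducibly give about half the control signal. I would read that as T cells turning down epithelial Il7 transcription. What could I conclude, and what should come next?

Total photon flux from a colon reflects the number of reporter-expressing cells, the promoter activity in each, and how well substrate gets in and light gets out. Your interpretation concerns only the second of these, so the others need weighing.

Colitis could destroy epithelium or alter light transmission, but unfractionated transfers include regulatory T cells and you monitor lipocalin-2, making it an unlikely explanation. Mixed cages reduce microbiota differences, while weight-based dosing and fixed timing limit variation in luciferin delivery. Donor cells without the transgene emit nothing, and they cannot dilute a total flux measurement. Stromal cells also express Il7, so the light is not necessarily all epithelial.

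The strongest alternative is a change in cell number. Rag1-deficient mice have few lymphocytes to consume IL-7, and the excess may promote expansion of the colonic epithelium, directly or through innate lymphoid cells. Restoring T cells can consume that IL-7 and quieten innate signals such as IL-22, returning an enlarged epithelium towards normal over twelve weeks, although results on this effect differ between labs. A colon with half as many Il7-expressing cells would give half the light with no change in transcription per cell. This could happen in healthy animals, would pass your colitis screen and would reproduce in a second cohort. Dividing by colon weight would not settle it, because muscle and immune cells contribute to that weight.

For now, I would conclude only that T cell reconstitution lowers total colonic Il7 reporter activity. Next, I would add two measurements to the same design. First, quantify epithelial abundance through crypt cell counts and colon dimensions, including the fraction staining for luciferase. Second, measure endogenous Il7 RNA, ideally unspliced transcript, in equal numbers of sorted EpCAM-positive, CD45-negative cells. Lower expression with a similar positive fraction would support transcriptional downregulation, whereas fewer producers with unchanged expression in each would indicate tissue remodelling. I am confident that imaging alone cannot separate these explanations, and I think cell number is a substantial risk.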